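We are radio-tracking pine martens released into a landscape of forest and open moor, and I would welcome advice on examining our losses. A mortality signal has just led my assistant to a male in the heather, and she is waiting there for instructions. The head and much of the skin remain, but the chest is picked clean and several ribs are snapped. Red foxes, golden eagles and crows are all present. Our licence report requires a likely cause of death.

Have her open the marten's mouth before moving him, first noting whether the jaws were shut. A small carnivore may bite an eagle that seizes it, and the feathers can outlast the wounds, which are soon eaten. She should check from the teeth and cheeks to the tongue and throat, photograph any feathers in place, and remove them with clean forceps into their own dry envelope. Have them identified, because martens eat birds and crows drop feathers.

Back indoors, sample wound edges for DNA and skin the front of the body. Search the nape, shoulders and underside of the skin for talon punctures that bled, distinguishing them from paired, crushing bites. A whole skull does not exclude an eagle, and feeding eagles can break ribs.

Report eagle predation for talon wounds with hemorrhage, and probable eagle predation for eagle feathers in the mouth without evidence of another killer. Feeding signs alone mean undetermined, and finding no feathers settles nothing. This approach rests on limited experience with Arctic foxes and is tentative for martens, so check it against tracks and struggle marks.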